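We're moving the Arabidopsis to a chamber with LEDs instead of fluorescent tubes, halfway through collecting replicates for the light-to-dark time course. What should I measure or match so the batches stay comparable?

Match the photon flux at rosette height first, using a spectroradiometer if you can borrow one, because lux meters and some older PAR sensors misread LEDs. Measure several shelf positions in both chambers before the old one goes.

I'd also check these:

- Record the spectrum, especially the blue fraction and red to far-red ratio, which affect stomata and phytochrome signaling after dusk. Choose the closest white setting.
- Keep the photoperiod and lights-off time identical, disable any dusk ramp, and cover indicator lights.
- Measure leaf temperature with an infrared thermometer. Leaves often run cooler under LEDs, so you may need to adjust the air setting.
- Log temperature and humidity across lights-off, and water by pot weight, since drying rates may change.

Grow the remaining plants from sowing in the new chamber, with the same seed lot and soil, and compare leaf number and rosette size at harvest.

Keep each replicate's whole time course, with all genotypes, in one chamber, and include chamber as a blocking factor. If possible, grow one wild-type batch in both and compare an end-of-light sample and two dark points on the same gel or plate. A constant offset is manageable, but if the kinetics differ, analyze the sets separately and complete a full set under LEDs.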